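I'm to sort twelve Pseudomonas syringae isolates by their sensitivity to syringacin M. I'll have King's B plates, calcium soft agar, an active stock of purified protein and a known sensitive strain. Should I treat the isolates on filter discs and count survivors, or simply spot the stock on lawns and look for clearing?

I'll be reading no killing as resistance, which assumes that the agent reaches its target. Anything trapped in the cell that makes it looks inactive. That's probably why co-cultures show no suppression by this protein after UV-B or mitomycin C, although the drug boosts transcription. They need drying to free it, followed by regrowth.

But trapping requires a producer cell, and my plates won't contain one. The stock is purified, so the protein is already outside, and discs would only add work.

Lawns it is. I'll seed each isolate in soft agar, spot the stock beside a buffer control, incubate at 28°C, and score clearing against the known sensitive strain.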